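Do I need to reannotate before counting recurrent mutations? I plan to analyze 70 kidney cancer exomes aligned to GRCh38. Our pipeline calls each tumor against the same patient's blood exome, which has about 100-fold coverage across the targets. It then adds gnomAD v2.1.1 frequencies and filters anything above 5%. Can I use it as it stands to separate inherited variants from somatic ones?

Yes, you can. The release becomes a concern in tumor-only GRCh38 exomes, where an older gnomAD annotation can miss very common alleles and leave them looking like recurrent cancer mutations. You, however, have well-covered blood from every patient. An inherited allele shows up in that blood and is excluded whether or not gnomAD lists it, so the release matters little for germline removal. Keep your usual requirement for adequate normal depth at each call, run the paired pipeline, and count recurrence from its somatic output.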